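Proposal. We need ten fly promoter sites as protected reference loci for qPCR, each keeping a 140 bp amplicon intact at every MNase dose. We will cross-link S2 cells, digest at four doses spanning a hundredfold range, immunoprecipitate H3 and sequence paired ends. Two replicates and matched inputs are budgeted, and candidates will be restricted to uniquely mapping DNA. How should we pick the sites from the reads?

Review. Repeats masquerading as strong peaks would be the standard objection, but unique mapping deals with that.

The natural choice is to keep only nucleosome-length fragments, and any size requirement can hide real but undersized cases. Counting only visible mammary organoids, for instance, misses progenitors that make small clones. Here, fragile nucleosomes are cut below about 140 bp even in the lightest digest, so some occupied promoters will probably look bare.

That error matters only if the hidden cases belong in the answer. A particle cut internally cannot keep your amplicon intact, so you would reject every one of them even if you saw it.

Use the conventional 140–200 bp profile, normalized within each digest. Choose ten well-positioned peaks that stay strong at all four doses in both replicates, and center each amplicon on its peak.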